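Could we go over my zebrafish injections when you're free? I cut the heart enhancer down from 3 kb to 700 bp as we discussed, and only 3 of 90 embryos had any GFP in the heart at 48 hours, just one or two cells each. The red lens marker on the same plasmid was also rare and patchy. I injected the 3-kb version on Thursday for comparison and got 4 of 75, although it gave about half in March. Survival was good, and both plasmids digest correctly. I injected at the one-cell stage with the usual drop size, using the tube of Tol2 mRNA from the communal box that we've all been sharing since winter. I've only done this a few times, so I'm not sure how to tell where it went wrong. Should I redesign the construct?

Don't redesign yet. My best bet is that the shared Tol2 mRNA has degraded. Your 3-kb construct worked in March and the lens marker is independent of the heart enhancer, so both failing points to poor integration. Rare, patchy cells are what plasmid gives without transposase.

1. Get a proven aliquot or make fresh capped mRNA. Run it beside the old tube on a denaturing gel, looking for a sharp band rather than a smear. Store single-use aliquots at -80°C.
2. Inject one clutch with the 3-kb plasmid plus old mRNA, the 3-kb plus fresh, and the 700-bp plus fresh. Use about 1 nl containing 25 pg each of DNA and mRNA, mixed that morning and kept on ice.
3. If fresh mRNA doesn't help, check delivery. Calibrate the drop in oil (1 nl is about 125 µm across), add phenol red, aim into the cell, and have an experienced colleague inject the same mix.
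4. If their injections fail too, recheck the DNA concentration and repurify it, since RNase carried over from minipreps can destroy the mRNA.

Score hearts among embryos with good red lenses, rechecking at 72 hours when the marker is stronger. Only if the 3-kb version recovers and the 700-bp stays dark in those embryos would I add sequence back.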